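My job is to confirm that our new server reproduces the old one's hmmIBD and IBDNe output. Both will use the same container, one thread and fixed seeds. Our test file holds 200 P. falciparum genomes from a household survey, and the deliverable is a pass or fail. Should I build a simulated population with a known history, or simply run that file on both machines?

Random variation between runs would be the usual worry, but fixed seeds and a single thread take care of it. The households give me more pause, because close family in a sample can warp an inferred history. Segments younger than 1.5 generations can contribute to an IBDNe dip near generation 20, even with accurate calls or a longer cutoff. Labs disagree on this, so anyone interpreting the curve should check it by simulation.

To mislead, though, that dip has to be read as an event. I'm only asking whether identical inputs give identical outputs. Any siblings will be present on both servers, and any dip they cause should be reproduced too.

I'll use the existing file as it stands, at the usual 2 cM. Then I'll compare the segment lists and size estimates, and pass the server if they agree to within rounding.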